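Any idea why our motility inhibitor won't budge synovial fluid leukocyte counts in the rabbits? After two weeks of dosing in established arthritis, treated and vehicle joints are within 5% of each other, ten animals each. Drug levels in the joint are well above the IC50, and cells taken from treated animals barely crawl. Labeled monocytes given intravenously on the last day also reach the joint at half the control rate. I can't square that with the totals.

My best bet is that the drug slows departure as well as arrival. Your tracer mainly measures entry, while the total also depends on how long cells stay. Half the influx with twice the residence time leaves it unchanged, and your exposure and crawling data say the drug is working.

1. Run differentials on any saved cytospins first. Arthritic fluid is often dominated by neutrophils, which could conceal a real fall in monocytes. If so, count subsets separately and repeat the homing assay with neutrophils.

2. Test residence by injecting equal numbers of labeled leukocytes into treated and vehicle joints. Sample fluid, synovium and draining nodes at about 4, 24 and 72 hours, using separate joints. Slower loss with fewer cells reaching the nodes supports impaired exit. Include annexin and a viability dye, since neutrophils mostly die locally, and longer survival or slower clearance would also sustain counts.

3. Check that you're comparing cells per joint. A smaller effusion can have the same cells per mL, so use a standardized lavage and record recovery.

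If those show nothing, look for local proliferation with EdU and start dosing at induction, when influx dominates. I'd also score swelling, synovial histology and cartilage damage, because unchanged counts don't exclude a benefit.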